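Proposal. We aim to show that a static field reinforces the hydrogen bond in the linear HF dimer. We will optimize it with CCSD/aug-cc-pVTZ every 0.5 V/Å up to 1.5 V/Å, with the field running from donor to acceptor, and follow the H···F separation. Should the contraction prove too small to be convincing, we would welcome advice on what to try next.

Review. Your argument rests on a single spacing revealing how firmly two objects hold together. A perturbation that rearranges their electrons can deepen the attraction without appreciably moving its minimum, and measuring that position more finely will not recover the missing information.

Expect exactly this of H···F. It plateaus up to about 2 V/Å, although binding clearly grows above 0.5 V/Å. You could abandon a correct hypothesis, or chase a contraction into fields of 1.5–2.5 V/Å and beyond, where the wavefunction may stop converging.

Keep your range, and make binding energy the reported measure from the outset. Add an optimization of a single HF molecule, aligned with each field. Obtain CCSD(T) energies at the basis set limit, and subtract the dimer energy from twice that of the monomer in the same field. For a second line of evidence, compute the donor H–F red shift, remembering that free HF itself moves by roughly 80 cm⁻¹ per V/Å. Treat the shift as qualitative support above 0.5 V/Å, and rest any claim near that field on the energy.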